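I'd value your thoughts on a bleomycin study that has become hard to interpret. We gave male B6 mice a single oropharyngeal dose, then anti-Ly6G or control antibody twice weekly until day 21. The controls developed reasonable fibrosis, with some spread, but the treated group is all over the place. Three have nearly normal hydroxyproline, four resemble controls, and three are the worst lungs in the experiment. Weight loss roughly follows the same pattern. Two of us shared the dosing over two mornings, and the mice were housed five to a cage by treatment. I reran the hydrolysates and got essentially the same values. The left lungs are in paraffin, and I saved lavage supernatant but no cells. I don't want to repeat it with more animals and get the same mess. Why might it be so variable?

My best bet is uneven bleomycin delivery, possibly compounded by failing depletion. The repeat assay and matching weights suggest real differences in injury.

- Oropharyngeal doses can be partly swallowed, leaving nearly normal lungs. If cages were dosed in order, operator or morning could be confounded with treatment. Use one operator, one preparation, consistent anesthesia and randomized order, and practice with dye first.

- Twice-weekly rat anti-Ly6G rarely maintains depletion for three weeks in B6 mice, so animals may have rebounded at different times. Pilot a murinized 1A8 or a shorter window, counting neutrophils without relying on surface Ly6G, which is masked. Murinized 1A8 can raise monocytes, which might themselves affect fibrosis, so count those in blood and lung too. If they exceed isotype controls, try rat 1A8 over the shorter window and recheck both populations.

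- With two cages per treatment, fighting or other cage effects could contribute. Mix treatments within cages.

First, plot hydroxyproline by operator, morning and cage, alongside early weights. If the low three never lost weight, suspect missed doses, although early protection could look similar. Comparable early loss followed by divergence points toward depletion.

Then stain the left lungs with trichrome and for myeloperoxidase. A fibrotic left lung with normal right lung hydroxyproline indicates uneven distribution, while plentiful neutrophils show depletion had failed by harvest. Lavage protein can corroborate injury, but cannot reconstruct early depletion.

Ten mice can also scatter this widely by chance with bleomycin, so I'd call this cohort inconclusive and validate delivery and depletion in a small pilot before repeating.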